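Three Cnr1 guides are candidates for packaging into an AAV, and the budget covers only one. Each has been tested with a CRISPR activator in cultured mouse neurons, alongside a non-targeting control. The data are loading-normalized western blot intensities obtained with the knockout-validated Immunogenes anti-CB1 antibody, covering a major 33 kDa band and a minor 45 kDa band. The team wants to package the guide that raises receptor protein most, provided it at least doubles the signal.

Bands that vanish in a knockout need not all rise upon activation. Here, ~45 kDa typically increases two- to fivefold while ~33 kDa stays constant.

Let their control shares be f and 1 − f. Multiplying the first by F gives a total of fF + (1 − f) = 1 + f(F − 1). With f = 0.2, quadrupling reads as 1.6, failing your cutoff. The major band alone reads 1.

Therefore, rank guides by ~45 kDa signal divided by its control mean, reporting ~33 kDa alongside. Because laboratories' findings conflict, confirm the winner with another antibody.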